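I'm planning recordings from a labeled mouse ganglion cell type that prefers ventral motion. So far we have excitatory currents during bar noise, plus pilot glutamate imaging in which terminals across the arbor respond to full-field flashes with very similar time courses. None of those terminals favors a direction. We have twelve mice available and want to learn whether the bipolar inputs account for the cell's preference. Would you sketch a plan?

Devote those mice to measuring the receptive fields of single terminals. Similar flash responses leave size, orientation and surround open, and each can be nearly as effective as a kinetic gradient. More patching is unlikely to expose them, because the current merges overlapping fields.

Use regions small enough to avoid combining terminals. Show 20 µm black or white noise bars perpendicular to the preferred axis, then at other angles, refreshing every 20–200 ms. Build onset-triggered averages in 20 ms bins and measure time course, center width, elongation and flanks. Test each against dorsoventral position, with terminals nested within cells and mice.

If size is responsible, fields should widen toward the side where preferred motion leaves, and motion responses should last longer there despite matching flashes. If orientation is responsible, long axes should swing from perpendicular to parallel. Surrounds may change in either direction.

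These are model predictions, so see whether the summed fits reproduce unseen motion at several speeds and lose tuning when the candidate property is equalized. Glutamate imaging will leave any inhibitory contribution unresolved.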